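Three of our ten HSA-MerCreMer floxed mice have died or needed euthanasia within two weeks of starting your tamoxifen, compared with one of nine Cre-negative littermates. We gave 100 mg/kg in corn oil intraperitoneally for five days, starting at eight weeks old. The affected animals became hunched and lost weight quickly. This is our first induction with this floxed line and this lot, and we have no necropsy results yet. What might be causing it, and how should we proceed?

The likeliest cause is the tamoxifen regimen or the injections, since a Cre-negative mouse was also affected. Three of ten versus one of nine is too few to establish a genotype effect.

Pause dosing and involve your vet today. Weigh survivors daily, provide warmth, wet food and fluids as advised, and euthanize at your approved endpoint, commonly 20% weight loss. Necropsy the next case promptly, refrigerating rather than freezing carcasses.

1. Tamoxifen toxicity is plausible at 100 mg/kg. Recheck the concentration and volumes, then try 40 to 50 mg/kg for five days, confirming deletion in muscle.
2. Gut puncture or contaminated oil would show as peritonitis, adhesions or a positive culture. Use fresh sterile oil and a new needle per mouse, or switch to gavage.
3. Muscle deletion could impair breathing or swallowing. Suspect this if only knockouts become weak and their abdomens are clean, and collect diaphragm, tongue, limb muscle and heart. You might then need an earlier endpoint or local AAV-Cre.

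Before another full cohort, pilot the lower dose in three or four mice each of knockouts, floxed controls and Cre-only controls, with an oil-only group. Send us the lot number and preparation details, and keep the leftover solution. If controls still sicken with fresh oil and good technique, change lots.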